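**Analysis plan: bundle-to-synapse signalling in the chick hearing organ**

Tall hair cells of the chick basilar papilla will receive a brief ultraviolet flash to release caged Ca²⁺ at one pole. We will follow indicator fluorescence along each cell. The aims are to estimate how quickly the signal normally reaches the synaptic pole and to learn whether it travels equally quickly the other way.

Loading will be treated as a possible influence on spread in chick cells, because in young rodent outer hair cells apex-to-base travel is about three times slower after whole-cell loading than in intact, AM-loaded cells. Patched speeds therefore cannot be assumed to describe normal cells and will not be pooled into our estimates.

We will introduce cage and indicator as AM esters, flash either pole, map ΔF/F₀ against axial position and time, and fit distance against arrival time. Both primary outcomes, speed and directional difference, will come from intact cells only.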